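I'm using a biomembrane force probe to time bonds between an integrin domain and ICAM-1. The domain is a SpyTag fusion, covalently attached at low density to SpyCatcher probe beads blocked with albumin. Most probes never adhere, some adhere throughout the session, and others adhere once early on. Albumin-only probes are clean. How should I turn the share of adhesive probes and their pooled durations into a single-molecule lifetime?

The probes that adhere once and then fall silent need attention. Their integrin was probably adsorbed to the albumin and came away under tension, which would inflate your adhesive share and could shorten durations. Albumin-only probes cannot show that. Support for this explanation is only qualitative, so process beads lacking SpyCatcher identically, with the whole fusion. Require two or more loaded adhesions before counting a probe as adhesive or using its durations. Keep once-only probes in the denominator and report them separately. If the control beads qualify, improve washing or raise the threshold.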